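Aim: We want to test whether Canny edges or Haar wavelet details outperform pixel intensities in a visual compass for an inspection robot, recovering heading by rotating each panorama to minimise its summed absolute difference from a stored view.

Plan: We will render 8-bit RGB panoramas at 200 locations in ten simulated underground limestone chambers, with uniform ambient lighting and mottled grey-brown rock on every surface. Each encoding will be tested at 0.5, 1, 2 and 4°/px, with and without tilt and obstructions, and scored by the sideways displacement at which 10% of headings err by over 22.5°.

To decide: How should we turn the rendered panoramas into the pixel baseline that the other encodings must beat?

Our chambers are grey-brown rock in every direction, so the red, green and blue channels should carry nearly the same pattern at slightly different brightness. The information about heading lies mostly in the light and dark mottling. What matters for the baseline is whether an ordinary greyscale conversion would lose any of that and hand the edges or wavelets an easy win.

Outdoors, the choice of channel could matter a good deal, because blue can separate sky from ground much better than a standard mixture does. We have no sky, and no strongly coloured landmarks that might vanish into the same grey. Keeping all three channels would therefore triple the comparisons for what we expect to be little gain.

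Raw intensities can also be an unfairly weak baseline when illumination changes between views, since edges and wavelet details discard much of that change. A lamp moving with the robot would raise this problem, but our lighting is uniform and ambient, so a patch of rock should keep its brightness as the camera moves. Histogram equalisation or local contrast normalisation has no lighting change to correct here. Equalisation could let an obstruction alter values across the whole image, and local normalisation would make our baseline partly an edge filter, blurring the comparison we want.

Fine mottling could alias at 4°/px if we simply picked out pixels, but ordinary area averaging deals adequately with that. The different numerical ranges of the encodings are no concern either, because each chooses its own best rotation and we score the heading error. Tilt and obstructions may hurt pixels more or less than the other encodings, but that is what we are trying to measure.

We should use plain greyscale, calculated as 0.299R + 0.587G + 0.114B, area-average it to each resolution, and take the summed absolute difference on those values directly. The same greyscale images should be the input to Canny and Haar. We can be quite confident that this is a fair baseline for these scenes.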